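Five microliters of two percent albumin contains a hundred micrograms of protein. Leave that droplet of buffer among isolated fat cells, which are poor in protein, and your assay will cheerfully report it as theirs.

Or take magnetic particles purified from bacteria and measured by their iron. A method that breaks fewer cells can seem to yield more, probably because whole cells, iron and all, stay in the product. Both times, the target gets credit for a bystander's contribution. Now try this one.

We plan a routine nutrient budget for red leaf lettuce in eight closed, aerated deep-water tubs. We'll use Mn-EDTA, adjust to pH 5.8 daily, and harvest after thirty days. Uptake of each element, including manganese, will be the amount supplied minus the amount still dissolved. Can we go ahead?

Notice that we've defined uptake as everything that vanishes, so any other loss swells it. The lettuce is our fat cell, and manganese going elsewhere is our albumin, though we don't know where it goes and can't just omit it.

Most elements happen to balance within about ten percent. With manganese, the stray share may be zero or more than half, even chelated and at this pH. We might report double the true uptake.

So amend the plan first. Dry and weigh the young leaves, the mature leaves and the roots, measure manganese in each, and add up mass times concentration. Don't tell me the rest must be in the roots, because they may hold very little. And if you can't analyze tissue, write "at most" before your depletion figure, and knock off no fixed percentage.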